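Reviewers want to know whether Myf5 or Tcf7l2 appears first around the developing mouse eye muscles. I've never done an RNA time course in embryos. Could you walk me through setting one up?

I'd use multiplexed HCR RNA in situ hybridization on fresh-frozen sections, comparing both genes within each embryo. Whole mounts can miss faint facial expression and suggest a false order. Order about 20 probe pairs per gene, with different amplifiers in 546 and 647, plus Pitx2 to locate the muscle primordium.

Collect half-day stages from E9.5 to E12.5, counting plug day noon as E0.5, with four embryos per stage from at least two litters. Stage by somites, then limb shape. Freeze unfixed in OCT and store at −80°C.

Cut serial 12 to 20 µm sections, fix 15 minutes in cold 4% paraformaldehyde, and follow the manufacturer's section protocol before confocal imaging. Pilot at E11.5 with no-probe controls, using somites (Myf5) and diencephalon (Tcf7l2) as positives, though these can't validate a periocular negative.

Score blind for the earliest reproducible periocular signal, going younger if E9.5 is positive. Swap fluorophores to check that sensitivity isn't deciding the order. If both appear together, their order is unresolved.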